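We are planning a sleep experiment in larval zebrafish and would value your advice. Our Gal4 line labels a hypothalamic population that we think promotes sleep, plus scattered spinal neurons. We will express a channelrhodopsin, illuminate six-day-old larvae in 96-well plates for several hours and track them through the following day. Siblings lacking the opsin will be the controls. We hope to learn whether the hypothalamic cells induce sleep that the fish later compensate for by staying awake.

The most useful addition is a group in which the hypothalamic cells are stimulated and the spinal cells are not. Plate-wide light reaches both. Opsin-negative siblings control for the light, but cannot tell you which population causes either phase.

The reason to check comes from Drosophila. With at least one brain-and-cord driver, males in constant darkness sleep more during thermogenetic activation and less afterward. Suppressing cord expression with tsh-Gal80 keeps the induction and removes the drop, so the two depend on different cells. This does not establish that fish behave likewise, and tsh-Gal80 is a fly reagent, so you will need your own way of restricting activation.

1. Image the entire larva to locate all labelled cells, including peripheral sensory neurons.
2. Prepare a restricted group. An intersectional opsin line or targeted ablation of the spinal cells is worth trying. Ablation needs opsin-negative ablated controls and a check on swimming.
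3. Image restricted and unrestricted larvae with the same settings, confirming loss of spinal label and retention of hypothalamic label.
4. Run both groups together, each with matching opsin-negative siblings. Record baseline, stimulation and recovery, scoring a minute or more of inactivity as sleep. Check that quiet larvae can be aroused.
5. For each phase, subtract baseline sleep at the same clock hours, then subtract the siblings' change. Compare the resulting effects directly between groups.
6. Establish that induced sleep is comparable before examining recovery. If restriction weakens induction, a smaller drop could simply reflect less sleep to compensate for.

Should an equal drop survive verified restriction, the spinal cells are unnecessary for it, and you can proceed to further tests of homeostasis. Should it shrink with induction intact, report that the excluded cells contribute, and base your hypothalamic claim on sleep induction alone.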